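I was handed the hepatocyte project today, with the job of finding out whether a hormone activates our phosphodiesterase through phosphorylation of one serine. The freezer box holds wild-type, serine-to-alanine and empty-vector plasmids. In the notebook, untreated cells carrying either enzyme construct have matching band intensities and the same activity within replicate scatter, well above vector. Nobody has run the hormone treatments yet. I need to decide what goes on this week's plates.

Would I need another substitution? Alanine misleads when it cripples the resting enzyme, as it reportedly does at PLD1 Ser-505, where glutamine keeps the lipase working. With an untested site, I would build both.

Here, though, the untreated measurements already settle it. At equal expression, (mutant − vector)/(wild type − vector) is about one, so this enzyme tolerates alanine. I will plate the existing constructs with and without hormone and compare their activities. If the kinase activates and the mutant loses both phosphorylation and its response, I will take that as support.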